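The C450A mutation is meant to make the light-sensing domain AsLOV2 blind, providing a control for illumination experiments. Nevertheless, hours of modest blue light can switch off bacterial transcription factors that carry it, probably because the bound pigment reaches a similar switched state by another chemical route.

Withholding methanol is similarly meant to silence the AOX1 promoter in Pichia yeast. On colony blots over complex agar, a strong secretor can stain fully anyway, probably because slight expression accumulates on the membrane and saturates the stain. In each case, closing the best-known route leaves a large response.

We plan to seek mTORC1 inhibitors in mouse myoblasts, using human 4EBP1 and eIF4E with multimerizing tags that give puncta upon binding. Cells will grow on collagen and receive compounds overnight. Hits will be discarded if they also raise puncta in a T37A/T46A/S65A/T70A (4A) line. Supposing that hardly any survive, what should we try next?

The discard rule assumes that four substitutions close every route from regulator to reporter. Like the supposedly blind sensor, 4A may still respond. In human cells it can gain puncta upon mTORC1 inhibition, probably through other phosphorylation sites. Your filter could therefore be removing the real inhibitors. Labs report mixed results, and in myoblasts this remains a suspicion.

The yeast blot can use an empty vector as its control, but removing 4EBP1 would abolish the puncta. If 4A fails as an always-on counter-screen, you need to remove regulation while preserving binding.

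1. Establish a Torin1 treatment with wild type, starting at 50 nM for 12 hours.
2. Compare treated and vehicle 4A cells at matched expression. A rise disqualifies the line.
3. Substitute alanine for every 4EBP1 serine and threonine, or, with less supporting evidence, for the RAIP motif. Require equally high puncta with and without Torin1.
4. Restore the discarded compounds as candidates, and classify them by blotting endogenous phospho-S6K and phospho-4EBP1.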